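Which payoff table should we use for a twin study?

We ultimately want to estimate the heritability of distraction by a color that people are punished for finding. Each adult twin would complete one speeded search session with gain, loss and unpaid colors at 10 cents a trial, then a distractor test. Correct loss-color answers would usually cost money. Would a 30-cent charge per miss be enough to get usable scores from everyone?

Drop the charge. It makes finding the loss color profitable, so your heritability estimate would concern avoidance. Use an error beep and "Too Slow" instead. With those, people doing one session of speeded color search for 10-cent stakes average roughly two-thirds correct on that color, tailing off late. It subsequently distracts no more than trained neutral on average, which leaves open whether individual scores vary reliably.

Always serve the color with the fewest correct answers. Pilot the whole session, and enroll twins once responding persists, behavior or interviews show the loss was learned, and scores prove reliable.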